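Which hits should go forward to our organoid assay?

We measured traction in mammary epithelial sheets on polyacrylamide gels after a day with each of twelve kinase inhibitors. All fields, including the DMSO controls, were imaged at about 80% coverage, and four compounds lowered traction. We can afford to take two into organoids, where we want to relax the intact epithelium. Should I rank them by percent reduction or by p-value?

Hold off on ranking until you have measured closed sheets. Control traction can fall as a sheet closes, possibly to about a third. A compound that holds traction at a middle level would look relaxing at 80% coverage, yet leave an intact sheet pulling harder than controls.

Run DMSO and your candidates together at both 80% and full closure, with two or three gels per condition in at least three independent experiments. Vary seeding so that culture time and exposure stay equal. Never count nearly closed fields as closed.

Take root mean square traction over the cell-covered area, averaging by gel and then by experiment. Calculate E = ln(treated/DMSO) in each state, and put a confidence interval on E(closed) − E(80%). Plot absolute tractions too, to see which group moves.

Since you want to relax intact epithelium, advance the compounds with the most convincingly negative E at closure. Retest rejected compounds if you can. Evidence for reversal is narrow, so your ranking may survive, but these gels will tell you.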